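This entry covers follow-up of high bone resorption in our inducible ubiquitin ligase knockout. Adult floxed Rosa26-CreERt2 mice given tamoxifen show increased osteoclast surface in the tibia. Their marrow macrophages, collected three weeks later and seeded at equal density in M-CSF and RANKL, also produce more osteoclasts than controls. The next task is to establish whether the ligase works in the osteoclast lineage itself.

Do not cite those cultures as support for cell autonomy. Conditioning inside the mutant mouse could produce the whole difference, however evenly you seed.

1. Grow macrophages from floxed Cre-positive and Cre-negative littermates never given tamoxifen. This matters most, because it removes the mutant environment.
2. Divide each preparation between vehicle and 300 nM 4-hydroxytamoxifen for 72 hours before RANKL, so both halves share one history.
3. Verify deletion by genomic qPCR or immunoblot, since reporters can exaggerate it. Adjust dosing for deletion and viability.
4. Differentiate with submaximal and full RANKL, because saturation hides increases. Keep M-CSF-only negative controls.
5. Score TRAP-positive multinucleated cells, secreted TRAP and hydroxyapatite resorption to cover formation and function.
6. Calculate treated minus vehicle for each genotype, then subtract the Cre-negative difference to remove drug effects.
7. Compare the confidence interval with the original increase. A reproduced increase supports an intrinsic role. A narrow interval around zero favours other cells.

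This assay can miss roles in earlier progenitors, so follow up with lineage-restricted Cre lines.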